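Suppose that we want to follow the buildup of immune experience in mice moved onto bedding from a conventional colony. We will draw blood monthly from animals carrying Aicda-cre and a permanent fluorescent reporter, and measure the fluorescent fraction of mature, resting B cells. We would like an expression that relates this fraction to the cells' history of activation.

Equating that fraction, f, with memory would count any developmental labeling as experience. If a fraction b matures already labeled, a fraction a of the remainder is labeled later, and all persist and divide equally, then f = b + (1 − b)a. The developmental share is therefore b/f, a rough, unvalidated estimate.

In young, unimmunized BAC Aicda-cre/Rosa26-LacZ spleens, T2 labeling, which stands in for b, roughly equals f. Labs' results disagree, so measure splenic T2 labeling in about three matched, unimmunized mice. If it approaches f, require independent memory evidence, starting with switched isotypes.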